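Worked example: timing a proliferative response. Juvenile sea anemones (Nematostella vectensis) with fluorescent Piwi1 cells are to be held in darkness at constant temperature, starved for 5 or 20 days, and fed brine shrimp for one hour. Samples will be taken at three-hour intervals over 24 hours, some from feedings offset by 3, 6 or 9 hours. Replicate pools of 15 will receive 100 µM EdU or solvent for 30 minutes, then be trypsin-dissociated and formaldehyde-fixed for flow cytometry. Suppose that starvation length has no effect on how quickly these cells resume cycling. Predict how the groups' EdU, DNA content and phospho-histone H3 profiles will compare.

Let's put time since feeding on the horizontal axis and draw what each marker reports. The short EdU pulse marks cells currently in S phase, DNA content tracks their passage from 2N to 4N, and phospho-histone H3 marks the brief period of mitosis. Cells restarting from G1 should show those changes in that order, although any waiting in G2 could give an early mitotic rise.

Could we see a delay where none exists? A daily rhythm might shift entry into S phase, but darkness and constant temperature remove the main external cues, and the offset feedings let us separate clock time from time since the meal. A rhythm is therefore unlikely to pass for a starvation effect.

We should also separate speed from the number of cells responding. Twenty days of starvation could leave a lower cycling baseline or fewer responsive cells, and a smaller response crosses a fixed threshold later even when its timing is unchanged. That could alter curve heights appreciably, but it won't shift their timing if we compare each with its own baseline and maximum.

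So we expect the 5-day and 20-day groups to show EdU rising and peaking at the same times, within our three-hour resolution. Their DNA profiles should move through S towards G2/M together, with the main phospho-histone H3 rise following on the same schedule. Offset feedings should align by time since feeding, and solvent samples should show only background EdU signal. Starting fractions and peak heights may differ, but there should be no consistent extra lag after longer starvation.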